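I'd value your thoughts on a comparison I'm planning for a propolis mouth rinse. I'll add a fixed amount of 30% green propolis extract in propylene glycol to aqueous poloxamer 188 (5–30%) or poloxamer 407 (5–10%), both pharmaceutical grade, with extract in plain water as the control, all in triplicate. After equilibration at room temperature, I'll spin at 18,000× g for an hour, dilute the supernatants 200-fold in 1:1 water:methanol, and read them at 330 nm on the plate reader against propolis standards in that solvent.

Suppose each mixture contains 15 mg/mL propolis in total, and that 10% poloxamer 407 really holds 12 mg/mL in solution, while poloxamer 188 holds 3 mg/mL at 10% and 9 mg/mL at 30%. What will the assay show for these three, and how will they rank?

Green propolis absorbs at 330 nm mainly through its conjugated phenolics, such as artepillin C and other cinnamic acid derivatives. Many dissolve poorly in water, and poloxamers hold them in solution by associating with them through their hydrophobic polypropylene oxide blocks. Your spin removes undissolved resin but leaves micelles in the supernatant. Diluting 200-fold in half methanol then largely breaks up those micelles, so the phenolics are read in essentially the same environment as your standards.

The poloxamer comes along too, so I should consider whether it could be counted as propolis, particularly at 30%. After dilution, there is about 0.5 mg/mL polymer from a 10% formulation and 1.5 mg/mL from a 30% one. But poloxamers are saturated polyethers, with no chromophore at 330 nm. Any antioxidant in pharmaceutical grade material is a trace, and the usual one, BHT, absorbs near 280 nm. To bring 30% poloxamer 188 level with the 407, the extra polymer would have to absorb as much as 15 µg/mL of a strongly absorbing extract, and it won't come close.

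So the assay should return what is really dissolved. The wells will contain about 60 µg/mL propolis for 10% poloxamer 407, 45 µg/mL for 30% poloxamer 188 and 15 µg/mL for 10% poloxamer 188, giving blank-corrected absorbances in a ratio of about 4:3:1. Standards spanning 0–75 µg/mL will cover them. Multiplying back gives 12, 9 and 3 mg/mL, or 80%, 60% and 20% of the propolis added.

The 10% poloxamer 407 will rank first, followed by 30% and then 10% poloxamer 188. At equal polymer concentration, the 407 holds four times as much, which fits its longer hydrophobic block and readier micelle formation at room temperature.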